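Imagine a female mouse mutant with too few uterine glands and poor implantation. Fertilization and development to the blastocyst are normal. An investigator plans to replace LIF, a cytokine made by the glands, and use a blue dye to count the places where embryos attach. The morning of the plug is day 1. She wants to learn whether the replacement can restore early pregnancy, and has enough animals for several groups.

**Question 1. Why would a single injection on the customary day 4 be an incomplete test?**

It tests both whether LIF helps and whether the uterus is ready that day. Many rescue protocols use day 4 successfully, but a gland-deficient uterus can approach receptivity about a day late. LIF can then fail on day 4 and restore attachment on day 5. Whether a new mutant behaves this way has to be found by experiment.

**Question 2. How should she set up and read the experiment?**

She assigns mutants to day 4 LIF, day 5 LIF or vehicle. With GST-tagged mouse LIF from E. coli, she injects 50 µg intraperitoneally at 09:00. On day 6, she gives 100 µL of 1% Chicago Blue in saline intravenously, counts sites and flushes the horns that lack them.

If vehicle-treated mutants attach well, LIF is unnecessary for attachment. If they don't, she keeps day 4 when it works and chooses day 5 when it beats both other groups. If neither day works and the flushes contain blastocysts, she confirms that her LIF is active.

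She could then try induced diapause. Both ovaries are removed on the morning of day 4, and 2 mg progesterone is given subcutaneously each day from day 5 through the day before collection. On day 9, the mice receive 25 ng estradiol-17β subcutaneously and 50 µg LIF intraperitoneally. Steroids are dissolved in sesame oil. Attachment is scored on day 10 and decidualization on days 11 and 13, alongside identically treated controls.

**Question 3. Would a normal site count show that early pregnancy is normal?**

No. Embryos can attach in normal numbers while Bmp2 and Wnt4 stay low and vessels enter the normally avascular primary decidual zone. She should score these features as a separate outcome at equal times since attachment, pairing day 7 mutants with day 6 controls if the mutants attach a day late.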